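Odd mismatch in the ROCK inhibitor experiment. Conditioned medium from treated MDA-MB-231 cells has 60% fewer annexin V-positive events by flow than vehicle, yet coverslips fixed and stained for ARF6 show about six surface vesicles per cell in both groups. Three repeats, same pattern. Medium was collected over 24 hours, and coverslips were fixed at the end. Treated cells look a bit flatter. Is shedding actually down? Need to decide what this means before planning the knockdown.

Shedding may well be down, as ROCK inhibition would predict. Medium accumulates vesicles over 24 hours, whereas coverslips give a snapshot: if buds form and detach more slowly, six per cell can stay unchanged. Permeabilization can also strip buds and hide a difference, and flatter cells make them easier to count. Even very dilute detergent may detach large fixed vesicles, so treat six as a lower bound and compare transmitted-light counts just after fixation and after staining in both groups.

First normalize the flow counts to viable cells at harvest. Then repeat with a 2 to 4 hour collection, counting beads, and medium-only, EDTA and Triton controls. Add calcein or CD44 staining, since reduced phosphatidylserine exposure could mimic reduced release. Image live cells every 15 seconds for 20 minutes to distinguish detachment from bleb retraction.

If the drop survives, go ahead with the knockdown, targeting ROCK1 and ROCK2 separately and together, with released vesicles per cell as the main readout.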